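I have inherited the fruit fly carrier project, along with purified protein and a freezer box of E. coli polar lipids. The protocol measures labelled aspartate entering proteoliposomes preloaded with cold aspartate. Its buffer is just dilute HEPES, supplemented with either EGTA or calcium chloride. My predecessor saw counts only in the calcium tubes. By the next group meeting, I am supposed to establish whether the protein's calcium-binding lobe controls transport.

What else differs between those tubes? These lipids carry negative charge, and the EGTA tubes have no divalent ions and hardly any salt to balance it. If the vesicles fail there, adding calcium will look like activation whatever the lobe does. I would need a leakage assay to prove that mechanism, but I can design around it now.

My priority is to give both sets about 1.5 mM free magnesium. I will form the vesicles in 5 mM EGTA with about 3 mM MgCl₂ and keep magnesium in the columns and washes. For the calcium set, I will add 6 mM CaCl₂, lower total magnesium to about 1.5 mM since saturated EGTA hardly binds it, and correct the pH.

I also need the protein with its lobe removed. If that is silent without calcium, I will raise magnesium until uptake plateaus. A folded alanine mutant of the binding site will test whether magnesium substitutes there. I will report regulation only if the intact protein responds under these conditions and both controls do not.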